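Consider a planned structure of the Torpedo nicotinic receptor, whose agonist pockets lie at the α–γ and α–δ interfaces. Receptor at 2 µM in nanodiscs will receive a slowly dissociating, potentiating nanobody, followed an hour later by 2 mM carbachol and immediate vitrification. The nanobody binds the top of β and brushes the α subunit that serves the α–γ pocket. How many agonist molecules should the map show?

Ligand depletion, the familiar concern with concentrated protein, is ruled out by a 500-fold excess over sites. More significant is the hour that the protein spends biased towards its liganded shape with no ligand available. Where binding ends with a flap closing, such a bias may close the flap prematurely. Because a subunit can rock as a whole, a touch on one side can move a flap on the other.

The flap here is loop C of each α subunit. The α–δ pocket should fill, whereas α–γ, whose flap belongs to the brushed subunit, might not. Answering "two" from concentration alone could thus be one too many.

The working prediction is one clear agonist and one doubtful site. It rests on limited evidence from GABAA receptors, where a potentiator supplied before agonist apparently leaves the contacted subunit's pocket shut and vacant despite binding far from it. To test it in Torpedo, prepare a matched sample with carbachol first, timing each incubation. In each map, choose a contour giving strong agonist density at α–δ and examine α–γ at that level, confirming comparable side-chain detail. Exclusion is supported if α–γ is closed in both maps but lacks agonist only when the nanobody came first.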